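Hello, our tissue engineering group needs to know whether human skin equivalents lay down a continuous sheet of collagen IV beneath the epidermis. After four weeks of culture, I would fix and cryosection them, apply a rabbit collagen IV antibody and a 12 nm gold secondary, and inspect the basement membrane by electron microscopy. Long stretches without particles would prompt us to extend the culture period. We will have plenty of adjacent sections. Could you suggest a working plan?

Use those spare sections before changing the culture period. Gold can miss a matrix protein: in mouse kidney cryosections, agrin is obvious by fluorescence, yet its rabbit C-terminal antibody and a 12 nm gold secondary produce only scattered glomerular basement membrane particles. A bridging antibody recovers the pattern there. Whether your collagen stain shares this weakness is an open question, and if so, finished matrix would look immature.

Block with IgG-free bovine serum albumin and no goat serum. After the primary, give half the sections anti-rabbit gold. Give their neighbors unconjugated goat anti-rabbit IgG, wash, and add 12 nm anti-goat gold. Include a no-primary control for each route, then compare particles per length of basement membrane.

If both routes fail, try each on an exposed antigen with a rabbit primary and replace faulty reagents. If the reagents pass, verify the collagen antibody by fluorescence and try smaller gold.

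Judge continuity with the shorter route if its pattern stands clearly above background. If only the bridge achieves that, use it for all your cultures.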